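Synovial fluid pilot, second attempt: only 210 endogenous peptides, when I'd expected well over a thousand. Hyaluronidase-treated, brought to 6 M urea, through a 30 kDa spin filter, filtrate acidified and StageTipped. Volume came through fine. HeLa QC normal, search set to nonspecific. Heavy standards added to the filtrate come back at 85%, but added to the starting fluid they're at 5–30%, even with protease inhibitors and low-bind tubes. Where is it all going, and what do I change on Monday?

Most likely it's in the retentate, still bound to protein or residual hyaluronan despite the urea. Your spikes put the loss before the StageTip. Membrane adsorption comes next, then proteolysis during the hyaluronidase incubation, which inhibitors don't entirely prevent.

On Monday, use 6 M guanidine hydrochloride after a short hyaluronidase step, halve the fluid per filter, and wash the retentate twice with guanidine, pooling the filtrates. Also try your urea with 0.05% RapiGest or 0.1% TFA, added 30 minutes before filtering. Either improves on urea alone for wound fluid, but may not here, so compare spike recovery and unique peptide counts.

Alongside, spike standards before hyaluronidase, after denaturation, and into denaturant alone, then filter all three. Loss only from the early spike suggests proteolysis, so shorten the incubation. Loss from both fluid spikes suggests binding, while loss from denaturant alone implicates the membrane.

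If recovery stays poor, drop the filter. Precipitate with two volumes of acetonitrile containing 1% formic acid, then dry and StageTip the supernatant, accepting some loss of longer peptides.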